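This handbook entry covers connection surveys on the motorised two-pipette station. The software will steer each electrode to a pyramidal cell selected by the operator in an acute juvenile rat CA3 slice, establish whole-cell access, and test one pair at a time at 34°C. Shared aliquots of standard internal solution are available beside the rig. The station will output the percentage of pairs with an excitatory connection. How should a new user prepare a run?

The shared aliquots contain ATP and GTP, which hide most connections between rat CA3 pyramidal cells in paired recordings.

1. Fill both pipettes with solution made without either nucleotide, because this raises detection from below 1% to about 4%.
2. Do not rely on the software's recording-quality checks to catch missed connections, because a silent one leaves a perfectly clean trace.
3. Queue hundreds of pairs, since few will respond, and watch for rundown, which this solution can cause.
4. Because recovery appears incomplete, enter the final percentage as a lower bound, with the recipe attached.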